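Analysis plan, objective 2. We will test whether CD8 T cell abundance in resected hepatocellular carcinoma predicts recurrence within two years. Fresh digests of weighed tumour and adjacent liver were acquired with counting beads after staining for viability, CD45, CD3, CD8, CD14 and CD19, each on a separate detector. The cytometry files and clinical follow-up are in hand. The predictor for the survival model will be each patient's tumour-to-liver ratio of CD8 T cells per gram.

Counts will include all live, single CD45-positive, CD19-negative, CD3-positive, CD8-positive lymphocytes, regardless of CD14. Genuine liver CD8 T cells, including strong cytokine producers, can carry CD14, apparently acquired from myeloid cells. Excluding CD14-positive events as monocytes could remove roughly a tenth, occasionally nearly half, and often more in tumour than adjacent liver, distorting each patient's ratio differently. Because laboratories disagree about this subset's frequency, we will measure it in every specimen against a fluorescence-minus-one control, check that its size matches single T cells, and report both subsets before modelling the totals.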